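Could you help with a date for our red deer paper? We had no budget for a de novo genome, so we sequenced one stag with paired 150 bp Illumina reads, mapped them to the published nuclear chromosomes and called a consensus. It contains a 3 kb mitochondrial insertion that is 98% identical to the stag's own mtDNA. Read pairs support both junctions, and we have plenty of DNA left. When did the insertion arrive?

Verify the interior first. Your read pairs establish the location, but short mitochondrial reads can pile onto the insertion and outvote its real bases, as apparently also happens in assembly polishing. Turning 90% identity into 98% would cut the inferred age to about a fifth.

Use the flanks to extract this locus from independent de novo assemblies of red deer and relatives. Other consensuses from your pipeline could share the error. Align all copies to one mitogenome, doubled to cover its circular junction, and compare identities. Close agreement supports your value, whereas a stag several points above the rest needs resequencing.

In that case, or if no other copies exist, amplify the insertion with primers in both nuclear flanks and sequence the product. Until then, describe it as unverified and possibly much older.

If the confirmed copy is recent, calculate (1 − f) × T, omitting the control region. T is the age of a reconstructed ancestral deer mitogenome, and f is the share of ancestor-to-modern changes that the insertion carries. Quote a range, checked against which relatives have the insertion.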